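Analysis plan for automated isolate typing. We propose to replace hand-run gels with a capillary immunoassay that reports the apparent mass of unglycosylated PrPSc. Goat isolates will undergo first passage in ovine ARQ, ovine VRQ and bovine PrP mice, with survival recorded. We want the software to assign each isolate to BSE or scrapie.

Mass alone will not assign isolates. On blots, experimental goat BSE sometimes gives 21K in tgShpIX mice, and scrapie often gives 19K in VRQ and bovine PrP mice. We will calculate each line's efficiency as fraction positive times survival score (1.00 below 200 days, falling one sixth per 100-day band to 0.17 from 600). VRQ efficiency about 0.5 or more below both others suggests BSE. Because this is unproven for field cases, we will check references first, then call BSE only when individual bovine PrP blots are also mostly diglycosylated.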